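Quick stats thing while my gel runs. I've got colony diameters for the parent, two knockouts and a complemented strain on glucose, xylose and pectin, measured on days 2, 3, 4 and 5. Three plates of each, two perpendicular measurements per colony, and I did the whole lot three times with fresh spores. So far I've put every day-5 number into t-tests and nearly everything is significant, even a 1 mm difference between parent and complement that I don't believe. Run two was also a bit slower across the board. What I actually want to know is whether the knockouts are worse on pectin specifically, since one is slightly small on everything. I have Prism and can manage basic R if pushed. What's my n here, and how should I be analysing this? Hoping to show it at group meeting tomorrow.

Your n is 3, the independent runs. Treating plates and repeat measurements as independent is probably why that 1 mm looks significant. Average the two diameters, then the three plates, to get one value per strain, carbon source and run.

For tomorrow, use day 5 and calculate log2(pectin/glucose) for each strain in each run, which allows for a strain being proportionally small on everything. In a Prism Column table, make strains the columns and runs the rows. Run repeated-measures one-way ANOVA, assuming sphericity, with Dunnett's comparisons against the parent. Matching by run handles your slow second run. Repeat for xylose/glucose.

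Plot the three ratios per strain, coloured by run, with raw diameters alongside, and report differences with 95% confidence intervals. A pectin-specific defect means a lower pectin ratio than the parent, little change in the xylose ratio, and rescue in the corresponding complement. With three runs, a nonsignificant result with a wide interval is inconclusive.

Afterwards, fit diameter against day and repeat the analysis on the slopes, which separates slow growth from late germination. In R, use lm(log(rate) ~ run + strain*carbon), where run is a factor and the interaction tests whether the defect depends on carbon source.

Bring plate photos too, since a colony can reach normal width on pectin while growing very thinly.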